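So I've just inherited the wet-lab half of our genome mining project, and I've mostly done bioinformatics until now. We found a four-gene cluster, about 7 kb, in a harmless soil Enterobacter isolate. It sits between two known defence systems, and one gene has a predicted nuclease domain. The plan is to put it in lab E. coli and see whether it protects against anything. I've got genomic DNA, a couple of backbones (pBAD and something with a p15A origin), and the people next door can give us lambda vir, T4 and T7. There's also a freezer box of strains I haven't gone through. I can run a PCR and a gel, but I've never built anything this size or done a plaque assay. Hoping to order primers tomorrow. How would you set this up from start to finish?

I'd clone the whole cluster with its native promoter into the p15A backbone by HiFi assembly. Include about 300 bp upstream and 100 bp downstream. Keep pBAD as the fallback if it proves toxic or inactive, repressing with 0.2% glucose and inducing with 0.02 to 0.2% arabinose.

Order primers for two roughly 3.7 kb pieces and the backbone, with 25 to 30 bp overlaps. Amplify with Q5, treat the backbone with DpnI, purify, and assemble about 0.05 pmol of each at 50°C for an hour. Transform DH10B, screen junctions by PCR and get whole-plasmid sequences for three clones. If they carry different inactivating mutations, DH10B may not tolerate the active cluster. Before picking more colonies or moving to pBAD, try transforming the assembly directly into an assay strain such as BW25113, which won't restrict unmethylated PCR products.

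Search the freezer box for MG1655 or BW25113, and transform it separately with your construct and empty vector. Mix 100 µL of overnight culture with 4 mL of 0.5% LB agar containing 10 mM magnesium sulphate, cooled to 50°C, and pour onto selective plates. Spot 5 µL of eight tenfold phage dilutions and incubate at 25°C and 37°C overnight. Check T7 after four hours, as its plaques spread quickly, and practise on the plain host while cloning.

A tenfold titre drop against empty vector across three replicates, or consistently smaller plaques, suggests defence. Many real systems would miss all three phages, so try a broader panel such as BASEL before giving up.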